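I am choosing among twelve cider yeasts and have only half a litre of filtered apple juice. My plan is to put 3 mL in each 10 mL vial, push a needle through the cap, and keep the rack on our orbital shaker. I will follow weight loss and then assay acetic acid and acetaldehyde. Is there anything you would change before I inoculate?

Use 5 mL and leave the rack still. With grape must, this is the most repeatable option known for these vials. Shaking scatters replicates, probably by admitting oxygen. It tends to reduce acetic acid at 5 mL, but at 3 mL it sends acetic acid and acetaldehyde far beyond wine levels, even when average CO2 curves resemble those of larger shaken vessels.

Labs disagree, and apple juice may behave differently. First ferment four yeasts, six vials each, both your way and mine, then compare concentrations and within-strain standard deviation divided by mean.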